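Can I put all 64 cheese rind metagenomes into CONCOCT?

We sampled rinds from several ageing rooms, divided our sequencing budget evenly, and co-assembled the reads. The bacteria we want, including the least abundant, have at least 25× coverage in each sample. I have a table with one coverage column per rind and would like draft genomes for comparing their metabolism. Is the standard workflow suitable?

Yes, run it with all 64 columns. Large sample numbers can hurt when a fixed budget leaves each sample at around 1–2×, because sampling noise and pseudocounts then distort the log coverages that CONCOCT clusters. Your targets have at least 25× in every rind, well clear of that range. The extra rinds provide useful abundance contrasts, and you have no reason on this account to drop any or change binners. Performance does vary among datasets, so confirm completeness and contamination with single-copy genes as usual.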